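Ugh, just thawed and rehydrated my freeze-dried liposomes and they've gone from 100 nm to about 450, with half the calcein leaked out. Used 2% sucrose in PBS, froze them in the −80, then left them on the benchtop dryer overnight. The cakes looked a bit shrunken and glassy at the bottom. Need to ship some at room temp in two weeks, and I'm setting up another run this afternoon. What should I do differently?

Swap the PBS for 10% sucrose in 10 mM HEPES, pH 7.4, and keep the product colder while it dries. Shrunken, glassy cakes suggest collapse. Salt lowers the collapse temperature, phosphate shifts pH on freezing, and 2% sucrose offers little protection against fusion.

Use at least 5 g sugar per gram of lipid, ideally with sugar inside too. If you can remake them today, hydrate in sucrose with calcein and match the osmolarity on both sides. Otherwise, exchange the outside buffer on a desalting column. Trehalose works equally well and tolerates warm shipping better.

Fill vials no more than 5 mm deep, freeze in liquid nitrogen and load immediately, with the condenser already cold. Aim for 0.05 to 0.1 mbar and insulate the vial bottoms so the product stays below about −35 °C. With shelf control, use −40 °C for 24 to 48 hours, then 20 °C for six. Without it, allow 48 hours. Seal promptly, under nitrogen if possible, and pack with desiccant.

Don't thaw anything before drying, and rehydrate with water to the original volume. Include a vial that's only frozen and thawed, which separates freezing damage from drying damage. Some leakage may remain even when size holds, so test a dried vial after a week at room temperature. If it fails, ship liquid on cold packs.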